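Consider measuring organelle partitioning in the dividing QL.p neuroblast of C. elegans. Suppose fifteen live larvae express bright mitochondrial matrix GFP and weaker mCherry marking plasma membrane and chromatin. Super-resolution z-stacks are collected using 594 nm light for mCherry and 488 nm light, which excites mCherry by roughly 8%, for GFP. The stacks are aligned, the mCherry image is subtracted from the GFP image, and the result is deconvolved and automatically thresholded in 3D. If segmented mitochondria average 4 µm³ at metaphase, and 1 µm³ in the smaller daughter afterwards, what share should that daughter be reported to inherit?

Let's follow the signal from the matrix to the final volume. GFP stays inside the mitochondria through division, and its light lands in the green image along with a little from mCherry. We then subtract the whole mCherry image, although 488 nm excites mCherry only about 8% as well, so we are removing more than actually leaked in.

Could that erase real mitochondria? Subtraction acts voxel by voxel, and mCherry sits in the plasma membrane and chromatin, where matrix GFP is absent. Over most of the mitochondrial volume we subtract very little. Blur creates some overlap, especially in the cramped smaller daughter, but there we are taking the edge of a weak signal from a bright one. For a true share of 30% to read as 25%, we would have to lose a sixth more of the daughter's volume than of the mother's. That would need mCherry to be a substantial fraction of the GFP intensity across much of those mitochondria, which is unlikely with these labels. Slight trimming of edges is more plausible, and reprocessing a few stacks with a measured bleed-through coefficient would show its size.

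Next come deconvolution and thresholding, which leave dim edges behind while residual blur inflates thin tubules. These affect absolute volumes, but mother and daughter go through the same processing, so most of the error divides out. Automatic thresholding also absorbs modest bleaching. Over the minutes of division, there is little time for growth or degradation to change the pool we are dividing by.

We should report that the smaller daughter inherits about 25% of the mother's segmented mitochondrial volume, from 1 µm³ divided by 4 µm³. The larger daughter should then hold about 3 µm³, or 75%.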